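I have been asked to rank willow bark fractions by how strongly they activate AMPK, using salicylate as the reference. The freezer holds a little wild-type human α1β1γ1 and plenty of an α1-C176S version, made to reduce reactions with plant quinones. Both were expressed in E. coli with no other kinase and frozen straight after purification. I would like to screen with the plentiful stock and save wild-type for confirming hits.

Before swapping stocks, I need to think about what happened to each inside the bacteria. Neither will have Thr172 phosphorylation, but wild-type autophosphorylates β1-Ser108 on somewhat over half its molecules, whereas C176S emerges with none detectable. That phosphate stabilises the pocket where salicylate binds. With untreated mutant, my reference and any fractions acting like it could look nearly inert, even though the enzyme is functional.

The evidence for this is limited, so I will blot both stocks for pSer108, pThr172, total α1 and total β1, with CaMKK2-treated wild-type as the positive control. I will also give the mutant A-769662 plus AMP, which should activate it synergistically without either phosphate.

The step that matters most is matching the stocks. I will treat both with CaMKK2 and MgATP, which phosphorylates Thr172 and lets Ser108 autophosphorylate, and follow both sites to a plateau. I will confirm occupancy by mass spectrometry if possible, since the substitution might affect pThr172 antibody binding. Once both stocks respond to salicylate, I can start on the fractions.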